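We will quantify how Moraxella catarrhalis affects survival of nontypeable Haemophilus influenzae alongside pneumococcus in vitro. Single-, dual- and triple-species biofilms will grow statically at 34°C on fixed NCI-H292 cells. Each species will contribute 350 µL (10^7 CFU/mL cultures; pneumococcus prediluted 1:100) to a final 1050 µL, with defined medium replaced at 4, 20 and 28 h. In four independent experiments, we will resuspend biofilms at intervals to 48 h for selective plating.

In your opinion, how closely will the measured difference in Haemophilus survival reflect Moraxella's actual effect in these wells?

The measured difference should reflect Moraxella's effect in these wells closely, within the precision of plate counts and four experiments. The informative comparison is Haemophilus CFU in the triple biofilm against the Haemophilus–pneumococcus pair at each time point.

Diluting pneumococcus does give the other species a head start, and I considered whether that alone could look like protection. It starts at roughly 3.5 × 10^4 CFU per well against 3.5 × 10^6 for Haemophilus, a gap of six or seven doublings. However, Haemophilus has the same advantage with and without Moraxella. Its inoculum, the final volume and the medium changes also match. The head start may delay pneumococcal killing, but it cannot create a difference between conditions that share it. If Moraxella uses that time to establish itself and restrain pneumococcus, that is part of its real effect at this seeding ratio.

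Report the triple-minus-dual difference in log10 CFU over time, paired within each experiment. Haemophilus alone and with Moraxella will show whether any benefit also occurs without pneumococcus.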